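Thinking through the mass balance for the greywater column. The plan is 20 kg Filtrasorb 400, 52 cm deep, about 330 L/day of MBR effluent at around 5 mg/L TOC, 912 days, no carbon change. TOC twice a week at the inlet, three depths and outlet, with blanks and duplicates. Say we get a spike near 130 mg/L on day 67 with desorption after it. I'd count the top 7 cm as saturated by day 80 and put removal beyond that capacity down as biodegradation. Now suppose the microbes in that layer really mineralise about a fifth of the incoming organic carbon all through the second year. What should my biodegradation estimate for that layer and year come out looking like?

You're feeding about 1.65 g of carbon a day, or 600 g a year, so a fifth is 120 g. Your method would also count any continuing adsorption as biodegradation, and desorption after a 130 mg/L spike doesn't prove that the layer is full by day 80.

By the second year, though, the exact saturation date hardly matters. The top 7 cm holds about 2.7 kg of carbon in roughly 6 L, so it will have seen around 20,000 bed volumes by day 365. That is ordinarily enough to bring bulk TOC adsorption down to a slow tail, and the spike will be ten months past. Doubling your estimate would take another 45 mg/g of uptake, comparable to a whole fresh loading. A residual few mg/g would add only about 10 g.

Your estimate should come out at roughly 120 g of carbon for the year, perhaps slightly above, seen as a steady drop from about 5 to 4 mg/L across that layer.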